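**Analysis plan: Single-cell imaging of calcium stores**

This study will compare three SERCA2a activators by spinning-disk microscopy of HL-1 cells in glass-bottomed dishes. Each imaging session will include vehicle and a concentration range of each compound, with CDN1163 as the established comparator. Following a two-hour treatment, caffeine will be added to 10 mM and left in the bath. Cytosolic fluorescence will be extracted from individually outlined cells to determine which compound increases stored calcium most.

Because caffeine remains in the bath, RyR2 stays open and the falling signal mainly reports Na⁺/Ca²⁺ exchange. A selective SERCA activator should leave that phase largely unchanged. CDN1163, however, can lengthen half-decay from several seconds toward a minute with increasing dose. Its peak may consequently be inflated, under a microscope as in a plate reader, so it will serve only as a responsiveness control.

We will acquire 10 s of baseline and then one frame per second for three minutes. Each cell will yield an amplitude (peak minus baseline) and a half-decay (time from peak to half amplitude). Unfinished decays will be reported as lower bounds. Values will be summarized by dish, with amplitude expressed as a percentage of the session's vehicle mean.

Doses that more than double vehicle half-decay will be flagged and omitted from ranking. This threshold is unvalidated and will be reviewed against replicate variability. Since evidence for the slowing comes from limited conditions, we will verify its size here. We will not claim exchanger inhibition from decay alone.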